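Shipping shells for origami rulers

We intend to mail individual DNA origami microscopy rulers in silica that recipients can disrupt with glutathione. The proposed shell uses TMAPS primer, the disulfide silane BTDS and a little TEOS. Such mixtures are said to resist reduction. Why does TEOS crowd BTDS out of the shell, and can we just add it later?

1. Omit TEOS. On origami crystals, even five BTDS per TEOS gives a coating that glutathione won't dissolve. Faster TEOS reaction is the leading guess, but permanent links within a BTDS-rich shell could also explain it, so late addition might not help.
2. Rotate rulers for four days with sixfold TMAPS, then 125-fold BTDS, over nucleobases. Several hours won't protect them.
3. Compare any blend alongside, because laboratories get differing outcomes. Incubate with and without glutathione, then remove magnesium to expose lost protection.
4. Ship the formulation whose rulers fall apart only after reduction.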